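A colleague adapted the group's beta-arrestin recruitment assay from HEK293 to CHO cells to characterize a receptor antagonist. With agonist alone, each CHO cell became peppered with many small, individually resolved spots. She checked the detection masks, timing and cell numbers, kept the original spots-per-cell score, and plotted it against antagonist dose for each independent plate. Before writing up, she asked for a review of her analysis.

Her analysis is appropriate. The concern with an inherited count arises when the new cells concentrate the reporter in just one or two big clusters, which inhibition can make smaller and fainter while leaving their number intact. Her CHO cells produce many resolved spots, giving the score ample range to decline as recruitment weakens. She has no need to replace it with area or intensity measurements. She should fit the dose-response curves from her counts, show the variation between plates, and write up the result for the agonist concentration and time she used.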